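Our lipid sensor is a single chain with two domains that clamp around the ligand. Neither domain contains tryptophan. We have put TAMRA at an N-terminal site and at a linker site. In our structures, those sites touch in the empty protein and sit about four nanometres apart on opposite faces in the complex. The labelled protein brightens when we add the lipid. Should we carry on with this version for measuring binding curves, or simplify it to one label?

Dropping a label in haste would probably remove the very signal you want to measure. A second dye is a liability when the two dyes quench each other in both the empty and bound states. For a sensor driven by tryptophan quenching, that risk favours starting with one N-terminal dye next to the tryptophan-rich domain.

Your sites touch before binding and are held far apart afterwards. Binding should therefore release the quenching between the dyes, and you have no tryptophans to arrange. Carry on with both labels.

Remove free dye and check that both sites are well labelled, since singly labelled chains add background. At a fixed sensor concentration, record fluorescence without lipid and across a dilution series that reaches saturation. Keep the solvent constant, and subtract matching lipid-only blanks. Report saturated fluorescence divided by starting fluorescence, and fit a four-parameter logistic curve for the EC50.

If you want to confirm the mechanism, look for the blue-shifted absorbance band of stacked TAMRA dyes. It should weaken as lipid binds.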